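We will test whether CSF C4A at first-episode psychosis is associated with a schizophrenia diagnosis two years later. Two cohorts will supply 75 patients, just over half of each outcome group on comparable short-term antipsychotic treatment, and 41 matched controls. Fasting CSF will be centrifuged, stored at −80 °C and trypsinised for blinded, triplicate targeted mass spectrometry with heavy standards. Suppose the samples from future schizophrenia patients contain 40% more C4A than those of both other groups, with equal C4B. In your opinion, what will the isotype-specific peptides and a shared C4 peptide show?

Each peptide signal, divided by its heavy standard, reports how much of that sequence was released by trypsin. C4A and C4B are nearly identical, but peptides spanning their isotype-defining residues differ in mass and fragmentation, so appreciable cross-reading is unlikely. A shared peptide counts molecules of both isotypes, whether intact or in fragments that retain that sequence.

Plasma is the main alternative source of signal, because it contains far more C4 than CSF does. Blood contamination or a leakier barrier could raise C4A, and centrifugation would remove cells without removing plasma protein. Either process would bring in C4B as well, however, so neither fits a selective 40% rise. Antipsychotic exposure is also a poor explanation for a difference between the patient groups, since it is balanced between them. If there were no C4A difference, all three peptides would be similar across groups, whereas general leakage would raise all three together.

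The shared signal will be diluted by unchanged C4B. Its fractional increase equals 40% multiplied by the fraction of baseline C4 that is C4A. Equal starting amounts would give 20%, and a C4A share of one third to two thirds would give roughly 13–27%.

The C4A-specific peptide should thus be about 40% higher in future schizophrenia patients than in either other group, and the C4B-specific peptide should be unchanged. The shared peptide should rise by roughly 20%. That smaller difference may miss significance given the variation between people, which would not contradict the C4A result.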